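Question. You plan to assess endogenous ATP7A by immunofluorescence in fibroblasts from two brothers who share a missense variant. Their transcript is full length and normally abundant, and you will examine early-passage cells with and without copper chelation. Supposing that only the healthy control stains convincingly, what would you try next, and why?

Model answer. The result would be a negative from a test that requires more than its target's presence. Such tests lose genuine positives that lack the additional property. For example, counting a mild vaccine virus by cell damage misses infected cultures that still look healthy.

Here the additional property is tight packing in the trans-Golgi network. Without it, a normal amount of endogenous ATP7A can be indistinguishable from none, and the brothers' protein could be wrongly declared degraded.

Given their normal RNA, I would suspect failed Golgi localisation first. I would run a Western blot of both lines beside healthy and ATP7A-deleted cells, because extraction removes the dependence on position. Normal bands would show that the protein is present but fails to concentrate. Only weak or absent bands would lead me to investigate instability.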